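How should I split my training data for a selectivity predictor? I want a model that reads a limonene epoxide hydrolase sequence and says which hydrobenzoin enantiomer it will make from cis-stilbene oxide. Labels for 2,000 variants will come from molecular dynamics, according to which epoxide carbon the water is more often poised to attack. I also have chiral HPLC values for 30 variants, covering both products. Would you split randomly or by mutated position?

For this enzyme and substrate, the share of frames poised for attack points to the wrong product about half the time. Your labels are these near-attack conformation counts, so a model could score beautifully on either split while learning their errors. Longer trajectories and extra starting structures won't repair them.

Test the labeling before you pay for 2,000 simulations. Apply it unchanged to your 30 measured variants, and score the (R,R) and (S,S) producers separately. It has to recover both groups and outperform a rule that always names the larger group. A single accuracy figure can hide failure on the minority.

Expect to need another source of labels. Comparing the two competing transition states in a DFT cluster model is too expensive for a training set. It can suggest the direction for a few candidates, but its support is thin and limited to highly selective enzymes, so it would need the same test.

Unless the counts pass, put the effort into more HPLC measurements and train on those, without excluding any sequence because of its simulated label.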